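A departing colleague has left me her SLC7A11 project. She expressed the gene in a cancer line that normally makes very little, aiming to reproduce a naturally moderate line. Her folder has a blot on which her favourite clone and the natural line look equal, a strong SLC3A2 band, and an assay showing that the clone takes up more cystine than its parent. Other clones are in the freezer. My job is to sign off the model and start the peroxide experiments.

The natural line is missing from her uptake assay. Its only link to the clone is band intensity, and introduced SLC7A11 usually buys less transport per band than the endogenous protein, even at this moderate level. Beating the parent only shows that some of it works. The SLC3A2 band doesn't reassure me either, because other transporters already use that partner, and competition for it may keep the added protein off the surface.

So I'll thaw the other clones, especially the darker-banded ones, and run labelled cystine uptake with both the parent and the natural line. I need a linear time point, an erastin control and no peroxide yet, since that raises uptake. I'll express background-subtracted counts per cell as a multiple of the parent's. Whichever clone lands beside the natural line becomes our moderate model, however overloaded its lane looks. Then I'll check that the two respond alike to peroxide.

I can't shortcut this with a multiplier. The mismatch rests on a handful of tagged lines, and the competition explanation is unproven.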